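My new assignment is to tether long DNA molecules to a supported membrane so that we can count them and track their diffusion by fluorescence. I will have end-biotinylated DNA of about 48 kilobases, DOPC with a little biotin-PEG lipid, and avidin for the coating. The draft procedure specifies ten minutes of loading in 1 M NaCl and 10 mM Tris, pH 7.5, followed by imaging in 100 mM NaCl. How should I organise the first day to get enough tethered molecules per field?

The customary move is to load in high salt and trust biotin to do the rest, but that assumes capture works equally well at any salt. For biotinylated actin on avidin-coated bilayers at pH 7.5, it doesn't. Those filaments cover the membrane within minutes in 50 mM KCl and scarcely attach in ten minutes in 1 M.

I have DNA and NaCl, so I can't take that outcome as given. If it carries over, though, I would see empty fields and might wrongly blame the DNA's biotin label. A comparison of loading buffers should come first.

1. I'll make four bilayers, coat them with avidin and rinse. I'll then treat two with free biotin, so that DNA staying on those surfaces reveals nonspecific sticking.
2. One blocked and one open chamber will get DNA in 50 mM KCl. The other two will get it in 1 M NaCl. All will have the same DNA concentration, 10 mM Tris at pH 7.5 and ten minutes to bind.
3. I'll flush each with five to ten volumes of the buffer it was loaded in, then count molecules over equal areas. I'll also confirm that the DNA label is visible in both buffers.
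4. Wherever the blocked chamber is covered too, I'll reject that condition and try neutravidin first. DNA stuck along its length would spoil the diffusion measurement anyway.
5. If every chamber is sparse, I'll check the DNA, lipid and avidin before trying neutravidin.
6. If 1 M NaCl gives plenty of molecules and a clear control, I'll keep it. If only 50 mM KCl manages that, it becomes my loading buffer.
7. Whichever I use, I'll exchange into 100 mM NaCl and count again. Actin's hold on avidin bilayers remains sensitive to salt changes, and similar behaviour here could cost me my tethers just before imaging.

If the DNA comes off, I'll try the comparison with neutravidin. If the count holds, I'll start recording tracks.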